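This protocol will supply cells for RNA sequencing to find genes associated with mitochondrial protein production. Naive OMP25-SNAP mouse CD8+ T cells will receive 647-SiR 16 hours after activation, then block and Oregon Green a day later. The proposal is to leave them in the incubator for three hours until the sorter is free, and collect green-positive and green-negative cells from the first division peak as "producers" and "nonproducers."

Read the green signal straight after washing, before defining any sequencing groups. Essentially all live, once-divided cells label, but after two hours at 37°C, autophagy has removed the signal from those with little old label. The proposed sort would yield turnover genes mislabeled as production genes.

1. Process tag-negative and freshly blocked controls alongside, because labeled cells must clearly exceed both. If they do not, try extra washes or less dye.
2. Finish washing at 4°C and carry the tubes on ice as a precaution.
3. Acquire at once, gating on division and 647-SiR intensity, because warm cells start dimming within an hour.
4. Return aliquots to 37°C with 20 nM bafilomycin A or vehicle for 30 and 60 minutes, so that loss is measured separately.
5. Subtract the time-matched tag-negative median from each subset's median, and divide by its corrected starting value. Better retention with the drug indicates lysosomal loss, although protection will be partial.

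Define production groups by initial brightness, and book the sorter for the moment washing ends.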